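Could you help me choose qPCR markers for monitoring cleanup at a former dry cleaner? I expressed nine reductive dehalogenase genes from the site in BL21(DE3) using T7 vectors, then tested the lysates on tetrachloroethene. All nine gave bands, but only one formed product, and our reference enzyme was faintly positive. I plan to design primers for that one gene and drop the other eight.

Product appears only when an enzyme both accepts the substrate and has acquired its cofactors, so your faint reference makes those eight negatives inconclusive.

Before choosing markers, express the reference from trc in DH5α, which can far exceed BL21(DE3) without extra transport genes. Then add the B12 uptake genes btuCEDFB on high-copy pRSFDuet. Though nominally T7-driven, it can raise cobalt loading and activity about twofold there.

This guidance is thinly tested, so verify it with matched plasmids across hosts and an empty helper vector. Once the reference performs strongly, rescreen all nine.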